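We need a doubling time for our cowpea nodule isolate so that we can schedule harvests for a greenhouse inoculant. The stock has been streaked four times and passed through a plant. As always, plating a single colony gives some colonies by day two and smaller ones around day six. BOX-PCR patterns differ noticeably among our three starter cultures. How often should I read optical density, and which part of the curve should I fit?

First establish whose growth you would be measuring. Your plates and fingerprints suggest two organisms, which can travel together through both streaking and nodulation. A fast companion could dominate optical density while contributing no nodules.

Vortex one colony at full speed for five minutes in buffer with sodium deoxycholate. Evidence for this treatment is limited and the dose is unsettled, so compare a dilute series with a no-detergent control and use a dose at which both types remain viable. Dilution-plate, wait a week or longer, and pick several early and late colonies.

Accept lines that retain one morphology and a repeatable fingerprint. Identify them by 16S and housekeeping genes, then inoculate cowpea with each alone, leaving some plants uninoculated. A pure nodulator should be the only type recovered from its nodules.

If the lines are distinct, measure their growth separately and schedule harvests from the nodulator's curve. Use a pilot run to space readings about twice per doubling. Fit the straight portion of ln(blank-corrected optical density) against time. Doubling time is ln(2) divided by that slope.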